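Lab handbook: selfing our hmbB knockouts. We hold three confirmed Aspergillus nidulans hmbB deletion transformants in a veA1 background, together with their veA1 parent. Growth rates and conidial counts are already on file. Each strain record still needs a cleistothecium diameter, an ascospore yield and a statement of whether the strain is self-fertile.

1. Pour 40–45 mL of complete medium per 9 cm dish and never seal it. Taped or ordinary-depth plates leave these mutants nearly barren, apparently because they need intermediate aeration.
2. Incubate in darkness at 37 °C. Include taped and ordinary unsealed comparisons, since the evidence is limited.
3. Measure and crush at least ten perimeter cleistothecia, because normal-sized ones form there. Score miniature ones separately.
4. Harvest at two, four and six weeks, because spores accumulate slowly while viability falls. Four weeks is a reasonable compromise.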